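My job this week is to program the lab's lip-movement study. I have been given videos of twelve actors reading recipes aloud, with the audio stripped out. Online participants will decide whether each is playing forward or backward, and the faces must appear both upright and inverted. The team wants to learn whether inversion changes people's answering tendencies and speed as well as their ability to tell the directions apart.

My instinct is to shuffle everything, but that could manufacture bias and speed differences. People may treat upright as a hint to answer "forward", and constant flipping may particularly slow inverted trials.

So I'll build one upright block and one inverted block from the same videos, put a break between them, and give half the participants each order. Only the videos and their direction, split evenly, get shuffled within blocks. The upright sensitivity advantage should survive, while the other gaps should largely fade. The explanation is tentative, so I'll check for leftover differences and order effects.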